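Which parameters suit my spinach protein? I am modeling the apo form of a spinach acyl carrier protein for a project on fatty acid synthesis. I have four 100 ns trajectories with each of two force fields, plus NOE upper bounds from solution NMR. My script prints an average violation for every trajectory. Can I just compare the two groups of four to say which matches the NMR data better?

Best answer: That quick comparison could penalize a force field whose runs visit different conformations that together fit the data. Short distances dominate an NOE, so a contact formed in only one trajectory may satisfy the bound for the ensemble while your script flags the other three.

Combine the four first. For each proton pair, average distance^−p over equal windows from all four trajectories, then raise the result to −1/p. Use p = 6 if your windows greatly exceed the tumbling time, as is likely here, or 3 if they are comparable or shorter. Subtract the upper bound, pseudoatom-corrected only once, and set negative values to zero. Sum these and divide by the full restraint count.

Next, sort the violations by size. Several large ones on a single aromatic ring could mean that its protons should have been assigned ambiguously. If the evidence supports that, rescore both force fields and show the results before and after.

Finally, repeat with each trajectory withheld. A lead that survives tells you which ensemble better fits these restraints. Claiming a generally better force field would take dozens of proteins, several metrics and a mixed-effects model, because proteins differ and metrics can disagree.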